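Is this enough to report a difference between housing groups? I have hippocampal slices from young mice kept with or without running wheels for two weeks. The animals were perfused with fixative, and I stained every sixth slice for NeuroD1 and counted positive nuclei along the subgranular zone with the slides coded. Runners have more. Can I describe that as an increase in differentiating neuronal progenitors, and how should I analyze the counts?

Yes, that is the usual interpretation, provided the difference holds up across animals.

NeuroD1 becomes misleading when postnatal slices are kept alive in culture and then homogenized for RNA. Under those conditions its message can sit near baseline for two weeks although granule cell production drops around 90%. DCX and Hes5 are better choices for such untreated cultures, where limited evidence suggests they halve in about three days and end up near a quarter.

Your mice were perfused, so all the expression you see arose in the living brain, and you counted individual cells in their normal location. NeuroD1 remains a good cellular marker there, and you have no reason to replace it.

Use the same counting rules and anatomical range throughout. Sum each animal's counts and multiply by six for an approximate total, or apply your usual stereological estimator. Compare the groups with the mouse as the unit, accounting for shared cages, and give the difference with its confidence interval. Report the result as more NeuroD1-positive differentiating cells in runners.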